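**Controls by omission**

A clean gel lane can mislead. The truncated ligase HUWE1 makes no ubiquitin chains when its carrier protein is omitted, yet can make them with a carrier unable to hold ubiquitin. The protein's presence matters in some unknown way.

Likewise, flies overexpressing a protein in clock cells may divide their activity between day and night differently from non-expressing controls. Unrelated proteins can do this too, possibly by burdening the cells. Neither omission isolates the function under test.

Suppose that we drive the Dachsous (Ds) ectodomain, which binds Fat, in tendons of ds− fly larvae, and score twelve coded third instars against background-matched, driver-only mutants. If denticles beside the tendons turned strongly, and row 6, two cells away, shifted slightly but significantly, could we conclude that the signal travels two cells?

Again the control lacks the whole protein, so the difference includes whatever that protein causes without performing its usual job. Row 6 is the counterpart of the chains or the altered activity, and taking it at face value could double the range.

Such distant shifts also arise, unexplained, in ft− larvae, where Ds–Fat signalling cannot occur. The conclusion must therefore wait for two more genotypes: ft− with the same driver and construct, and ft− with driver alone. The latter is necessary because disabling the receiver also changes the starting pattern. Subtract each baseline, then subtract the ft− change from the ds− change. Accept two cells only if the confidence interval supports an excess shift toward the tendon in both row 6 and the intervening row 5.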